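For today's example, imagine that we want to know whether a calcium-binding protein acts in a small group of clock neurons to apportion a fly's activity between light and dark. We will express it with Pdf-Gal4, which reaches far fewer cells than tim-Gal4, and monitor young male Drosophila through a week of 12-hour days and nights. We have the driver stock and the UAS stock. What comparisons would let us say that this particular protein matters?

Drive lacZ and luciferase with that same Pdf-Gal4, and run them beside your protein from the outset. Give each its UAS-only control, keep the driver-only group, match backgrounds where you can, and record them all at once.

Why go to that trouble? With tim-Gal4 in young adult males, these ordinary reporters shift the balance of day and night activity. They do so without detectably altering free-running period or rhythm strength, so a healthy clock won't warn you. Nor will the two parental controls, because neither is making a Gal4-driven protein. It isn't established that Pdf-Gal4 has the same problem, but you cannot assume that choosing a narrower driver gets you out of it.

Now take each fly's mean activity by day, D, and by night, N, and work out (D − N)/(D + N). Ask how far each driven line moves from its own parental controls, and then test those shifts against one another. Say that your calcium-binding protein matters when its shift is plainly different from both reporters' shifts, and otherwise withhold the claim.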